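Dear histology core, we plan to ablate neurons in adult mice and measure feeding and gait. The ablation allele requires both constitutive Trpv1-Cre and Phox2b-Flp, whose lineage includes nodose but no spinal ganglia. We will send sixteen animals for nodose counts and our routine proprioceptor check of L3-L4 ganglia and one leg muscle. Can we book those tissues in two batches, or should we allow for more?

Two batches will do. A driver can reach cells beyond its advertised target, which then gets credit for their effects. In flies, an apparent sleep rebound after activating a "brain" driver probably arises from nerve cord cells that it also labels.

With Trpv1-Cre alone, embryonic recombination exposes back-muscle proprioceptors that contact the median motor column. Leg and lumbar samples miss their loss, so we would add thoracic ganglia, back muscle and cord.

That requires the ablation allele to become active in those neurons. Yours also needs Flp, which spinal ganglia never express, so it stays off there. Book the tissues you listed, put equal numbers of ablated mice and littermate controls in each batch, and code the tubes for blind counting.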